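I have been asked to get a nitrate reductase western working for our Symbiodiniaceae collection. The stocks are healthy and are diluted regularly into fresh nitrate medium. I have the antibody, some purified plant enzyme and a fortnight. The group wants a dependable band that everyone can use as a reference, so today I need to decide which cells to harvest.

My instinct is to pellet the stocks, since they live on nitrate. But steadily growing cells can hold too little enzyme to see, and I could waste the fortnight fixing a blot that works. The protein builds up when starved cells get nitrate back, so I must plan around that.

I will save replete samples and move three exponentially growing cultures into nitrogen-free medium for four days. After taking a baseline, I will split each into 500 μM nitrate, 500 μM ammonium and no nitrogen. They need light, about 150 μmol photons per square metre per second, and the nitrate flasks must stay free of ammonium. I will harvest at three and six hours and extract straight away, because the band fades once nitrate is gone. Our strains are untested, so those timings need a pilot.

The plant enzyme will check the blot itself. My readout will be the background-corrected 110 kDa signal over cytochrome f, with peptide competition to check identity. If the rise repeats, that induced extract becomes our reference.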